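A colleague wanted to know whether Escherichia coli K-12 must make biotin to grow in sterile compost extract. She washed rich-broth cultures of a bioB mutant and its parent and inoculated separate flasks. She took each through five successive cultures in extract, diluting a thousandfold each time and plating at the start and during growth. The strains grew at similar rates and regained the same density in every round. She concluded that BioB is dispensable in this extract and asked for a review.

Her reading is sound. Normal growth of a vitamin mutant can mislead when broth-grown cells are followed for only a few divisions. Washing does not remove internal biotin, and the enzymes carrying it work repeatedly, so cells can multiply for a while on what they inherited. An assay that short needs repeating with cells grown on limiting biotin, alongside an add-back control.

Here, however, the mutant regrew a thousandfold five times. Each round is about ten doublings, making about fifty in all. A starting content Q lasts roughly log2(Q/Qmin) doublings, with Qmin being the least a cell needs in the extract. Even a thousandfold excess would be exhausted around the end of the first round. Biotin from the broth cannot explain the later rounds, and a special preculture would add nothing.

She can finish the analysis in the ordinary way.

1. Calculate the doublings in each flask as log2(final count/initial count), and sum them across rounds for each lineage.
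2. Estimate growth rates from the counts taken during exponential growth, since equal final densities alone can conceal a slower strain.
3. Compare mutant and parent across independent lineages, and give the difference with its uncertainty.
4. Confirm that colonies from the last mutant flask carry the deletion, as she would after any serial transfer, to exclude a mix-up or contamination.
5. Report that BioB is dispensable for growth in this extract, stating the preculture, transfer schedule, and number of generations.

The conclusion applies to the deleted step under these conditions. It does not yet identify what allows the mutant to grow. Biotin in the compost is the natural candidate, and she can go straight on to measuring it in the extract if that question interests her.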